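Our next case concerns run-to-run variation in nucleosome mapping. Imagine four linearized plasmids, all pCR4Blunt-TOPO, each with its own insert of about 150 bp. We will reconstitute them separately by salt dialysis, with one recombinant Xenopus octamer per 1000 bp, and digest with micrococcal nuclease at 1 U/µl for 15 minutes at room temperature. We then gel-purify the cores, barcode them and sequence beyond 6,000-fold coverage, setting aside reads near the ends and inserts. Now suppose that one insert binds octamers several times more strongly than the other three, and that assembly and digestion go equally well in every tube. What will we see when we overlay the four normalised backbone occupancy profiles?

What we count is the share of protected, core-sized fragments from each backbone position. That reflects where octamers sit, together with nuclease and library preferences.

Could the strong insert starve the backbone? We have about four octamers per plasmid of roughly 4 kb, and 150 bp holds only one. Even in the extreme, the backbone drops from four to three. At such sparse loading, that mostly rescales the profile, and normalisation removes the scale. Any crowding should be near the insert, where we discard reads.

Could something else produce agreement? Micrococcal nuclease prefers AT-rich DNA, so even with no positioning preference we could get matching bumps. A naked-DNA digest would help interpret the peaks, but a shared bias won't separate the curves. Another backbone might also give somewhat different reproducibility, but all four of ours have the same sequence, so that doesn't affect this prediction.

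We should therefore see four nearly superimposable profiles, with the same peaks and troughs and no outlier for the strong insert. Counting noise is roughly 1–2% at typical coverage, with some extra scatter from gel cutting and library preparation. That residual is a fair measure of run-to-run variation on this template.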